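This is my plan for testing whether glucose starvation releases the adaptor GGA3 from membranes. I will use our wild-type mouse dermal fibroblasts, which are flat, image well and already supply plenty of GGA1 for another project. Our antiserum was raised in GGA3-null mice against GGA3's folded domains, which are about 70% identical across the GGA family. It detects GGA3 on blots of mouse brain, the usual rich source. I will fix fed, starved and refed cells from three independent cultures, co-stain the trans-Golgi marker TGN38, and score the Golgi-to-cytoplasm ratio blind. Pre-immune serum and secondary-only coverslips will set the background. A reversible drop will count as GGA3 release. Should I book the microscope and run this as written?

Your readout depends on what the serum binds in these fibroblasts, so start with how it was made. The immunised mice lacked GGA3 but still had GGA1 and GGA2. Tolerance should have favoured antibodies against surfaces unique to GGA3, which helps you. However, B cell tolerance to intracellular proteins is often incomplete, and folded domains with 70% identity offer many shared surfaces. Some cross-reactive antibodies could well remain.

Next, the serum was tested on brain. That shows it recognises denatured GGA3 where the protein is plentiful. On your coverslips it will meet fixed, partly folded proteins in cells with abundant GGA1 and an unknown amount of GGA3, with no separation by size. If GGA3 is scarce there, even modest cross-reactivity could supply most of the Golgi signal.

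Would your controls reveal that? Pre-immune serum lacks the antibodies induced by immunisation, and secondary-only coverslips lack primary antibody altogether, so both could be clean. TGN38 overlap would look convincing because GGA1 also sits at the trans-Golgi. Even reversibility would not identify the protein, since the GGAs are all recruited by Arf-GTP and could respond together to energy depletion. Alternatively, GGA1 that stays put could hide a real release of GGA3.

Other concerns carry less weight. Using mouse serum on mouse material is troublesome in tissue containing immunoglobulin, but washed fibroblasts have essentially none. Gross Golgi dispersal would show in your TGN38 channel. Your independent cultures and blind scoring are sound.

The identity of the signal is therefore the problem that remains. I cannot say that the serum does cross-react, but I am confident that the present design would not tell you if it did.

Hold off on the full booking, and first stain fed wild-type and GGA3-null fibroblasts side by side with identical fixation and settings. The colony used for immunisation is the natural source. If the Golgi staining disappears in the null cells, run your plan unchanged. If it persists, this serum cannot support a claim of GGA3 release by imaging.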